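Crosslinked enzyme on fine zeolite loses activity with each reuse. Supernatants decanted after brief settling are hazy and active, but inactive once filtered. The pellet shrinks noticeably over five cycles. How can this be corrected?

You are pouring the catalyst away with the supernatant, so recover it by centrifugation or filtration instead of brief settling. The haze is fine zeolite carrying active enzyme, which explains the shrinking pellet. Dissolved enzyme would normally pass through the filter, so the inactive filtrate suggests your crosslinking is holding.

For the next run, spin at about 5,000 to 10,000 g for 5 to 10 minutes, or until the liquid is completely clear. Pipette it off, leaving a little above the pellet, and treat every rinse the same way. Keep the whole series in one tube to avoid transfer losses, and resuspend fully each time, because a packed pellet can look like lost activity. Mix by rotation or shaking, as a magnetic stir bar grinds zeolite into more fines.

If centrifuging is inconvenient, there are good alternatives:

- For small volumes, collect the solid on a 0.2 micron low-binding membrane and rinse it back into the vessel, although very fine powder can clog it.
- If you must decant, remove the fines before loading enzyme. Suspend the zeolite, let it settle for your usual time, discard the cloudy layer, and repeat until it clears.
- For larger volumes or a column, use granular zeolite or trap the powder in 2% calcium alginate beads. Both slow diffusion somewhat, and alginate is unsuitable for phosphate or citrate buffers and bulky substrates.

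To confirm the fix, run five cycles with centrifugation alongside five with decanting. Then rinse the solids with water, dry and weigh them, and compare their final activity per milligram with a fresh sample. If that figure is steady, particle loss explains everything. If it has also fallen, there is some fouling or inactivation too, so try a longer buffer wash between cycles, followed by a lower reaction temperature.

If you still have the hazy supernatants, spin them down and return the washed solid to the batch, as much of the missing activity should be there.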